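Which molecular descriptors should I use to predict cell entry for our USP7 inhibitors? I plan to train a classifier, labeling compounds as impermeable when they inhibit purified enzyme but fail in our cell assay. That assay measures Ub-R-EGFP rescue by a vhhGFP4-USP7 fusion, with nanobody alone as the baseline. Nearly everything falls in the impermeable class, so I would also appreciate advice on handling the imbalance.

Reporter rescue by tightly tethered USP7 can be almost entirely noncatalytic, even when it exceeds the nanobody-only baseline. Your "impermeable" compounds may therefore be entering cells and inhibiting perfectly well. Fix the labels before modeling. Have the assay rebuilt with R35Q in vhhGFP4, which loosens binding enough to make rescue require catalysis while still recruiting USP7. At matched expression, confirm that active enzyme is bright, dead enzyme is dim, and FT671 lowers fluorescence. Then remeasure your compounds, because subtracting the true background from the old data leaves almost no signal.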